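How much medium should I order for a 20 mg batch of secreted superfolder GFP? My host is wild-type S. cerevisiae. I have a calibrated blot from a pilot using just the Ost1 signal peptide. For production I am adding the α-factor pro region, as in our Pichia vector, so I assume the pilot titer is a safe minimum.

Keep your pilot construct, and divide 20 mg by its titer times your fractional purification recovery. Adding the pro region will probably leave you short. It mainly rescues this GFP's posttranslational ER entry, which cotranslational Ost1 makes unnecessary. The hybrid speeds ER export and suits Pichia, but your host loses more of it to the vacuole through Vps10. Reports are mixed, so check any switch in a flask before ordering. For other proteins, even fluorescent ones, compare yield and processing with Ost1, the hybrid and the complete α-factor leader.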